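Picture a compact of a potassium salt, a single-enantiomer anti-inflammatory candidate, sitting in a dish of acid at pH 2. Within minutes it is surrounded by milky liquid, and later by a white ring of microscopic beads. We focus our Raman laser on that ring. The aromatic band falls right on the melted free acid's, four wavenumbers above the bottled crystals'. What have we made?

So far, we can only say that it looks different from what is in the bottle. Molecules can pack in several ways, and a packing we never measured may put that band exactly where the melt does. Nor do the beads settle it, because a droplet can crystallize and stay round. How often this fools people is unknown, since the evidence rests on one drug.

So we ask directly whether there is a lattice. Sample the compact, milk and ring separately every few minutes, note the pH, and image them wet by second harmonic generation. Illuminate at 1064 nanometers, and enantiopure crystals can return a sharp line at 532. Bulk amorphous drug cannot, and fluorescence is broad. Turn the polarization to catch badly oriented crystals, and overlay a Raman image, because the salt may shine too. With a racemate, reach for crossed polarizers or diffraction.

If the beads light up, repeat the experiment and run powder diffraction, remembering that drying may change them. If they stay dark and their entire spectrum, C–H stretches included, matches the melt, you may call that sample amorphous.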